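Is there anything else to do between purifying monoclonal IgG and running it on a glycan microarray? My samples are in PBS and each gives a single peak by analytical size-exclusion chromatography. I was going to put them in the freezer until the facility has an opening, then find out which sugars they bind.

Yes, add a stabilizer before they freeze. Freezing in PBS alone can give IgG false, selective-looking array signals even while that single peak persists. Add one volume of 1 M trehalose to four of antibody (0.2 M final), or one of 10% bovine serum albumin to nine (1% final). Store single-use aliquots at −80 °C.

Then assess quality on the array itself. Run a protein-specific control antibody both fresh and after repeated freezing and thawing. Spots that appear only after this stress are artifact-prone, so distrust any sample that binds only those.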